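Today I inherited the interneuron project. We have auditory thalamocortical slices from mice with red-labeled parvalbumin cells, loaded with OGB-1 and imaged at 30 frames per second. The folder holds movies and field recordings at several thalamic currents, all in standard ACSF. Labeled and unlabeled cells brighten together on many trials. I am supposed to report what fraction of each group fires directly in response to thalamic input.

Cells brightening together make me suspect UP states, and our frames cannot distinguish that recurrent firing from direct spikes. I am tempted to analyze only the weakest stimuli. However, the network often ignites before most direct targets reach threshold, so both fractions could come out too low. That ordering is not firmly established, and I will test it with cell-attached recordings across currents.

I need new movies with strong input and a quiet cortex. For each slice, I will find a current at which four pulses at 40 Hz reliably give sustained layer 5 firing in standard ACSF but none in high-divalent ACSF. The latter contains 4 mM CaCl₂ and 4.2 mM MgCl₂ and omits phosphate and sulfate. The early layer 4 field potential must survive the switch unchanged, or I may have weakened the input itself.

In high divalents, I will average nine or more quiet trials and accept ΔF/F exceeding three baseline standard deviations over roughly 130 ms. Washout should restore bursting. My fractions stay provisional until I patch for short, consistent latencies, and elevated spike thresholds may still conceal some cells.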